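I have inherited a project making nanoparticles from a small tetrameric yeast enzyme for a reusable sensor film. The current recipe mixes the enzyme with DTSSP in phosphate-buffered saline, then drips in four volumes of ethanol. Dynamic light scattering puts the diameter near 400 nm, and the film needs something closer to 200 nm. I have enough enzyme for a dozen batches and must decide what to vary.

My instinct is to add more DTSSP to freeze the particles early, but during desolvation a higher dose can enlarge them. Ethanol crowds the protein, and the crosslinker probably makes passing contacts between clusters permanent. Timing therefore gets my first batches, ahead of ethanol ratio, which is likely a weaker control.

I will start with 1 mL of enzyme at 3 mg/mL without DTSSP and add 4 mL of ethanol at 1 mL/min, stirring at 600 rpm. After pelleting at 15,000 × g for 15 minutes, I will sonicate into 1 mL of amine-free buffer. Only then does DTSSP go in, at 5 mM for an hour at 4 °C. I will quench with 30 mM Tris, pH 7.4, for 15 minutes, then pellet and redisperse.

The evidence for this is narrow, so I will compare replicates with the inherited recipe, sizing everything in the same buffer. I also need protein recoveries. If the unfixed particles redissolve, I will restore the lowest early dose that holds them together.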